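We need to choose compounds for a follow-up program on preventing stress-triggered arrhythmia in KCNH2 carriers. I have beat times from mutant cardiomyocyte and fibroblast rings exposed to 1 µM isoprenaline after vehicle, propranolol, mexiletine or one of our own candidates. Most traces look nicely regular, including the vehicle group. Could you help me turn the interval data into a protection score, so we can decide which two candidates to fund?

These intervals arise when a dissolved agonist stimulates muscle receptors directly. In carriers, stress also arrives through sympathetic neurons, which KCNH2 variants can make hyperactive. Isoprenaline omits their firing and co-transmitters and can regularize mutant tissue, so your vehicle group offers nothing to prevent. Rank candidates against a nerve-driven challenge, allowing about twelve weeks.

1. Grow sympathetic organoids from both genotypes, using 250,000 iPSCs per 50 µL of 1 mg/mL collagen in Neurobasal-A containing B27, N2 and ascorbate.
2. Induce with SB431542 (10 µM), LDN193189 (100 nM), CHIR99021 (3 µM) and DAPT (10 µM) over days 0–5. Pattern with retinoic acid (100 nM, days 3–10), BMP4 (10 ng/mL, 3–15), FGF2 (10 ng/mL, 10–15), TGFβ1 (5 ng/mL, 10–28) and DAPT (2.5 µM, 15–28). Check PHOX2B, TH and DBH.
3. Lodge day-40 organoids within four-week rings (80:20 cardiomyocytes to fibroblasts) for six weeks in half neural, half cardiac medium. Include wholly mutant, wholly control and mutant-neuron/control-muscle combinations.
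4. With calcium set for half-maximal contraction, record baseline, add 100 nM atropine to block muscarinic effects, and apply 30 µM nicotine. Use the first 30 seconds, because longer windows can dilute a transient response.
5. Subtract baseline interbeat-interval standard deviation from the challenge value, verifying extra beats by eye. Score protection as the mean rise with vehicle minus the mean rise with compound.
6. Benchmark against 1 µM propranolol pretreatment, which can slow beating yet leave irregularity, and 50 µM mexiletine before a second nicotine challenge. That dose is above clinical exposure and affects both cell types. Keep isoprenaline as a separate comparator.

Before committing funds, confirm propranolol-reversible acceleration in controls, expecting and reporting roughly one nonresponder in three. Rechallenge without drug so desensitization cannot pass for protection, test nicotine on uninnervated mutants, and verify afterdepolarizations electrically. The evidence is genetically narrow, so retest your leaders in another background.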